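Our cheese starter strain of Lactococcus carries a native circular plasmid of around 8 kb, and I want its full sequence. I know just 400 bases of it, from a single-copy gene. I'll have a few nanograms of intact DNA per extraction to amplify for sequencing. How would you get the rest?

Within your known stretch, place two primers facing each other, with 5′ ends about 130 bp apart, and use PrimeSTAR GXL. At this plasmid size you get the small amplicon and also the entire circle with those 130 bp duplicated. The usual outward design would leave out anything between its primers.

Run both designs on diluted template first. Should the primer sites matter, verify them separately, since it's unsettled whether variants there are recovered. If the inward reaction shows a band near 8 kb, excise it and sequence it.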